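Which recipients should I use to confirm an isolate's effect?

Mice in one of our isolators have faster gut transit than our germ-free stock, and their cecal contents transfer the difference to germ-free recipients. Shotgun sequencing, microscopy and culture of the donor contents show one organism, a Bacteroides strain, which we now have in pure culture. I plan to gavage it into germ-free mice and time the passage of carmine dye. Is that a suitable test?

Best answer: Yes. Germ-free recipients can mislead when an isolate comes from a mixed community and needs partners that accompanied it in the whole contents. That calls for adding it back to affected mice whose trait an antibiotic has removed. Your donors carry just one organism, however, so it already produces the trait without microbial partners, and culturing it leaves none behind. Go ahead with germ-free mice. Include saline-dosed germ-free controls, confirm colonization, and compare transit times with those of the controls and the donor colony.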